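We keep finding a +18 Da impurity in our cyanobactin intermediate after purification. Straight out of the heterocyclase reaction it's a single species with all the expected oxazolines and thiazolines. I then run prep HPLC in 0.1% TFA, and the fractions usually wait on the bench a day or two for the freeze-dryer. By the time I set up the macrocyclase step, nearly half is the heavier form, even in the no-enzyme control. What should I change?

Drop the TFA and stop leaving the fractions on the bench. Oxazolines open readily in aqueous acid, adding 18 Da, and thiazolines do so more slowly.

Run the prep in 10 mM ammonium bicarbonate, around pH 8, with acetonitrile on a column rated for it, or use ammonium acetate near pH 7. Flush out residual TFA first, collect on ice and freeze immediately, keeping the fractions at minus 80 °C until the freeze-dryer is free. Store the peptide dry and dissolve it just before use.

To check the fix, hold fresh product overnight in 0.1% TFA, the new eluent and your macrocyclase buffer, then compare them with a fresh sample on a short LC-MS run. Keep acid out of the sample diluent. If the macrocyclase buffer also causes hydrolysis, check its pH with the peptide added and aim for 7.5 to 8.

If separation is poor without acid, use a quick neutral desalt, or add the macrocyclase directly to the finished heterocyclase reaction. I'd remake the affected batch, because neutralizing won't close the rings again. If it is precious, mild base can rearrange the opened ester to the ordinary peptide, which the heterocyclase may process again provided the leader is still attached.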